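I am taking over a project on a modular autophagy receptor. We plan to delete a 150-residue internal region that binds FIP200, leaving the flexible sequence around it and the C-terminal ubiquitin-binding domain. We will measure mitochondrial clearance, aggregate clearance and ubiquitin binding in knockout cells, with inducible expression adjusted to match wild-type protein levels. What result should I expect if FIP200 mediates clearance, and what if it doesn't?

The first thing colleagues will ask is whether there is less of the mutant, but we are matching protein levels.

I'm more concerned that we expect one sweeping deletion to distinguish two explanations. Removing so much chain can eliminate a working element, or can incapacitate one that survives nearby. A change in conformation might be why, although that isn't established. Both events give the same readout.

If clearance needs FIP200 bound here, I expect it to fall. If clearance depends on the flexible sequence next door, it may fall anyway. Ubiquitin binding could be normal in both cases, since that domain is far off. So I can't predict different results, and the ambiguity favors a false endorsement of FIP200. A loss would go in my notes simply as "mutant inactive".

For predictions that do differ, I need uninterrupted coverage of the region and both flanks with deletions of 10 to 25 residues, and nested fragments of one isoform, each joined to the cargo-binding domain. A required stretch inside the region would support our assignment. A requirement only in a flank, together with a working fragment that has the flank but lacks the region, would overturn it.

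A required flexible stretch might merely provide reach. Before naming any partner, I'll substitute scrambled or unrelated sequence of identical length, assay mitochondria and aggregates separately, and record a probable spacer for each kind of clearance that survives.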